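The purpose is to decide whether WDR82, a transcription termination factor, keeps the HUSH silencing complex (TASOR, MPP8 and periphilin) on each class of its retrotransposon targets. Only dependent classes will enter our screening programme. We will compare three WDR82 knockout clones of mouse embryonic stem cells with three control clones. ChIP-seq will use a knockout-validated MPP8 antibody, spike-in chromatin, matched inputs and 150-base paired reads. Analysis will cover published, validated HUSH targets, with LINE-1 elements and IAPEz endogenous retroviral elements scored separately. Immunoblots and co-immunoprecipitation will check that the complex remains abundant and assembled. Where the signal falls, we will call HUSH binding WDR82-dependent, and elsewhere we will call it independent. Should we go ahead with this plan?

Young LINE-1 and IAPEz copies are highly repetitive, so some reads will not map uniquely. However, you are deciding by class, and paired 150-base reads with matched inputs should assign signal to families well enough. A genome-wide loss of binding could be hidden by ordinary normalisation, but your spike-in preserves it. The knockout might also destabilise HUSH, making everything look dependent, and your immunoblots and co-immunoprecipitation should reveal that.

The harder question is whether MPP8 at a locus means that HUSH is there. MPP8 has its own chromodomain, which binds H3K9me3, while periphilin binds nascent RNA and TASOR provides the scaffold. A termination factor would most plausibly act on the transcription-linked side of recruitment. If removing WDR82 releases TASOR and periphilin, MPP8 could still be held wherever the methyl mark remains.

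That matters because your two classes get the mark in different ways. At many young LINE-1 elements, H3K9me3 depends substantially on HUSH, so losing the complex should erode the mark and lower MPP8 with it. At IAPEz, KRAB zinc-finger proteins and KAP1 recruit SETDB1 and maintain dense H3K9me3 largely without HUSH. MPP8 could therefore stay on IAPEz after its partners have left. You would see LINE-1 fall and IAPEz hold steady, and exclude IAPEz even if both classes needed WDR82. Your controls would not catch this, because antibody validation establishes only that the signal is MPP8, and co-immunoprecipitation shows assembly in the extract as a whole, without saying which subunits occupy a given element.

I would change the plan before going ahead, by adding spike-in ChIP-seq for TASOR, with a knockout-validated antibody, in the same six clones. Call a class independent only if TASOR stays along with MPP8, and count loss of TASOR as dependence even where MPP8 persists. I cannot be sure that the subunits will separate, but I am fairly confident that unchanged MPP8 alone is too weak a reason to drop a class.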